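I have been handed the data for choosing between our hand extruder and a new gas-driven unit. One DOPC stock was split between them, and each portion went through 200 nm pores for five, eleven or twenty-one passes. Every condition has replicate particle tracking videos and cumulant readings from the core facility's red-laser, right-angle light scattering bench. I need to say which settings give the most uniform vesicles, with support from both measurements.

I should keep the tracking distributions number-weighted, estimating them by iterative maximum likelihood. With bin fractions pᵢ and diameters dᵢ, I will check m = Σpᵢdᵢ against the cumulant diameter and Σpᵢ(dᵢ − m)²/m² against the polydispersity index, then rank the settings using both widths.

Thin-shell intensity conversion would scarcely help the means and would typically leave my relative variance around 40% below that index, probably by muting both tails. I could end up approving a poor extrusion. Since the evidence is limited, I will check agreement across replicates.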